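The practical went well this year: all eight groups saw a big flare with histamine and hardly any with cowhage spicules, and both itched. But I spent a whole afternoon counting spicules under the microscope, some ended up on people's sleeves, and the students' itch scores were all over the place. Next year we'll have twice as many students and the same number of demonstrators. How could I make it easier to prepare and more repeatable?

I'd stop counting exactly and hand out prepared doses, since the flare contrast doesn't depend on a precise number. Do keep the spicules, though. Injecting an extract would simplify dosing, but can cause a large flare and spoil your contrast, probably because it reaches deeper nerve endings.

1. Count one reference portion of about 40 spicules, then match the rest by eye under a magnifier. Store them dry in capped tubes, using one batch tested beforehand.
2. Run one application station with a tray, gloves and rolled sleeves. Frame a 2 cm square of skin with tape, rub the spicules in for 45 seconds, and lift them off with fresh tape afterwards.
3. Have students rate itch every 30 seconds for ten minutes on the same anchored scale, without conferring.

Scores will still vary, because people do, so pool each student's difference between substances. If preparation remains too slow, give cowhage to just one volunteer per group.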